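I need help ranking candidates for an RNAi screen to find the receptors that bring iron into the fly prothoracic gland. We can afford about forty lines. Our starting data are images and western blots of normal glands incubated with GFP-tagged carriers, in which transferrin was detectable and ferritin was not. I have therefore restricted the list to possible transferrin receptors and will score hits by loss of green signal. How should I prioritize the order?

Test whether ferritin rescues iron-starved glands before you cut its candidate receptors. Your data cannot eliminate that route. Ferritin packs so much iron behind so few tags that equal delivery might give a thousandth of transferrin's signal, and tagging may itself impair binding.

Take brain-ring gland complexes with gland-specific AGBE knockdown, which leaves trafficking functional. Keep them for 24–48 hours in Schneider's medium with hemolymph from donors on high-iron or chelated diets. Iron arrival reduces red precursor fluorescence and Alas expression below medium-only levels, as fat body co-culture should confirm. Include ferric ammonium citrate and transferrin-1 knockdown hemolymph, validated by loss of fat body rescue.

If the effect requires dietary iron, outlasts transferrin removal, and is not mimicked by free iron, reserve lines for ferritin receptors. Because another carrier could be responsible, also compare injections of purified loaded and empty ferritin.

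Then score your screen by loss of rescue. Green signal can misclassify hits, since trafficking-defective glands, such as those lacking Evi5, can hoard transferrin while starving for iron.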